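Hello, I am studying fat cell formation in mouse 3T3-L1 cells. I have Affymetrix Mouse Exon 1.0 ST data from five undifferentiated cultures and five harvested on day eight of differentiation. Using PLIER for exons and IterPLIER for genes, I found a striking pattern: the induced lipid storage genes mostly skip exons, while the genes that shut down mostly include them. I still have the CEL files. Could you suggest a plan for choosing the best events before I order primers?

Data like yours arise when gene and exon estimates respond unequally to a change in expression. The splicing index is SI = ΔE − ΔG, the difference between their log2 changes. IterPLIER tends to report larger gene changes than PLIER reports for exons, probably because it favors bright probesets. The leftover difference is negative in induced genes, which reads as skipping, and positive in repressed genes, which reads as inclusion. Filtering harder or lowering your p-value cutoff will leave that pattern in place, so start again from the CEL files.

First, and most importantly, use RMA for both levels. Run `apt-probeset-summarize -a rma` with the core probeset list under `-s`, then repeat with the core meta-probesets under `-m`. This applies background correction, quantile normalization and median polish to the perfect-match probes. The results are already log2 and need no offset.

Second, add `-a dabg` to the exon run and supply the antigenomic background probes. With five cultures per stage, an exon is present when at least three give p < 0.05.

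Third, retain uniquely hybridizing exons present at either stage, provided that their gene has at least half its exons present at each stage. Consider also discarding genes below your median expression.

Fourth, compute exon minus gene signal in every culture, and compare the stages with a t-test, correcting for multiple testing.

Fifth, plot SI against ΔG for both your old and new analyses. The new correlation should be close to zero. Count significant skipped and included exons separately among induced and repressed genes. Anything from 30:70 to 70:30 is unremarkable, but roughly 90:10, flipping with gene direction, points to summarization.

Finally, choose candidates from the new list and test them by RT-PCR across the flanking exons. RMA avoids this bias, but it has not been shown to identify individual events more accurately, so let the gels decide.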